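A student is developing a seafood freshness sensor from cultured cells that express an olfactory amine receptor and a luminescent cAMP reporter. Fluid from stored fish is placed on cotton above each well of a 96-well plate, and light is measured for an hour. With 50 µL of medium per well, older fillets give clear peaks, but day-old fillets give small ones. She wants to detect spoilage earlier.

**1. The usual move is to remove medium so that vapor arrives sooner and is diluted less. What is wrong with it?**

It treats the cells and reporter as unaffected by volume. In this type of assay, dropping to 20 µL tends to leave around a third of the response. The cells may suffer drying or osmotic stress, or have less substrate. She should keep 50 µL in all wells.

**2. How can she find the best volume for her sensor?**

The guidance rests on few receptors, so she should try 10 µL increments, including larger volumes that do not touch the cotton. For each volume, she calculates D(t) = stimulated signal − unstimulated signal at that volume, then 100 × peak D / peak D at 50 µL. She compares these percentages over three or more independent runs. Fold changes could flatter dim wells.

**3. How can she tell whether a loss comes from vapor delivery?**

She adds forskolin straight into parallel wells at one final concentration. If shallow wells again respond less, the cells or reporter are the likelier cause.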